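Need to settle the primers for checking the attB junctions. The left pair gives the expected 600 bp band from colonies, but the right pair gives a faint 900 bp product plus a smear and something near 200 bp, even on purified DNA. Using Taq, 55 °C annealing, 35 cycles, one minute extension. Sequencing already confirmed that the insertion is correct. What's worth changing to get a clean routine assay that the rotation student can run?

I'd replace the right pair. A faint band with a smear on purified DNA points to mispriming, and new primers cost less than nursing a marginal assay. Use your confirmed sequence to design two candidate pairs, each with one primer in the insert and one in the flanking chromosome. Aim for 20 to 25 bases, melting temperatures matching the left pair, and a product of 350 to 450 bp, so the junctions are easy to distinguish. Check them in Primer-BLAST against both host and insert, avoiding the att core and repeats.

While you wait, try the existing pair on a 56 to 66 °C gradient with 28 to 30 cycles, 0.2 µM of each primer and 1 to 10 ng of DNA, ideally with hot-start Taq. One minute of extension is enough. If 900 bp is the predicted size and it comes up clean at a temperature that also suits the left pair, keep it.

Include the parent strain and a water control. A 200 bp band from the parent means off-target priming, while one in water means contamination or a primer artefact.

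For the student, aliquot the primers, settle on one program and run those controls plus the sequenced strain every time. Have them suspend a barely visible bit of colony in 50 µl of water and use 1 µl, because excess cells cause smears.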